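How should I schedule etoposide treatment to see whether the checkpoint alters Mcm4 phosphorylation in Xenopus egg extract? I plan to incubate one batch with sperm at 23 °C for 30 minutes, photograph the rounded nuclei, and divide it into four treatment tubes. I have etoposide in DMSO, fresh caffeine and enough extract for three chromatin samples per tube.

Best answer: With any drug used in a self-assembling system, ask whether it could disturb assembly, because that damage would be blamed on the pathway under study. Etoposide added with sperm can trap topoisomerase II, keep nuclei small and lower chromatin-bound Cdc7 without the checkpoint, probably exaggerating the loss of Mcm4 phosphorylation. Reports are mixed, so anyone dosing that early should check Cdc7.

That problem arises while sperm chromatin is decondensing. Your treatments begin at 30 minutes, and your photographs will already check that nuclei have formed. Simply add 300 µM etoposide or DMSO as you divide the batch, each with and without 5 mM caffeine. Isolate chromatin 40, 60 and 90 minutes after sperm addition.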